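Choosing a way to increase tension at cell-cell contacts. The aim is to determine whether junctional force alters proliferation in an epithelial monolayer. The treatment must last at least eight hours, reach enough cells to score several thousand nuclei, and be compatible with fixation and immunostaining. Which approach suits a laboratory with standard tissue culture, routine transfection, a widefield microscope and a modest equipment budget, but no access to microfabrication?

I'd use commercial silicone chambers in a manual screw-driven stretcher, which is inexpensive, holds strain overnight and provides plenty of nuclei. Coat with about 20 µg/ml fibronectin, grow to confluence and apply 10 to 15% strain for 8 to 24 hours. Add EdU for the last hour and fix while stretched.

Stretch also loads integrins, whose growth signal through FAK can mask junctional inhibition. This varies between epithelia, so check phospho-FAK. Compare static and stretched chambers with and without a FAK inhibitor (initially 10 µM PF-573228, from two hours before stretch until fixation). Include α-catenin knockdown under that inhibition, and confirm junctional loading by vinculin recruitment.

There are two useful alternatives:

- Inducible active RhoA needs no hardware and makes a good independent test, although it can also increase traction and works best in a stable line.
- E-cadherin-coated magnetic beads under a permanent magnet are better when cadherin specificity matters most, but need more optimisation.

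For widefield imaging, cut out the membrane and mount it with the cells facing the coverslip.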